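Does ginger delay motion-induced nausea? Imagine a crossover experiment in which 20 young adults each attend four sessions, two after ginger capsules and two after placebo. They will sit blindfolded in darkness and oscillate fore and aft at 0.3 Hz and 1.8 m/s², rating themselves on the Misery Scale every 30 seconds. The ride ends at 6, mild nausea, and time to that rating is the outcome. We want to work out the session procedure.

Treat every stop at 6 as one that could end in vomiting. This follows from how the ratings arise.

A rating reports how someone feels now. It provides a safety margin only if enough time separates that report from what comes next. With this motion, around a quarter of adults retch or vomit within 30 seconds of their 6 on at least one of several visits. The margin is therefore unreliable, and preparation must come before the ride: name vomiting in the consent form, and put bags and cleaning supplies within reach.

Next, size the preparation. A fraction of people across visits does not fix a rate per visit, so use a deliberately cautious allowance of total sessions divided by four. Here that is 20 × 4 ÷ 4, or 20 cleanups. Cover both treatments, since ginger's effect is the thing being tested.

Now ask whether earlier ratings could tell us when to relax. Both steady climbs and plateaus can precede the jump, so neither is reassuring. The Oman sickness model always levels off under constant motion, so its forecasts cannot reveal a jump after a plateau.

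Because the score is self-reported, its use also needs checking. In a pilot, define 6 as the earliest mild nausea, offer a separate means of stopping, and attach a yes/no nausea question to each rating. Keep watch for five minutes afterwards, then ask when nausea appeared and how severe it was at the stop. Nausea that was longstanding or already strong calls for retraining and trying a stop at any nausea. Retching within seconds of the first mild nausea calls for trying a stop at 5 or above, or more cautiously 4. These adjustments are reasonable candidates whose protection has yet to be shown.

Finally, a stop below 6 discards the onset of nausea, which is what ginger is supposed to delay. We therefore choose 6, with full vomiting precautions at all 80 sessions.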